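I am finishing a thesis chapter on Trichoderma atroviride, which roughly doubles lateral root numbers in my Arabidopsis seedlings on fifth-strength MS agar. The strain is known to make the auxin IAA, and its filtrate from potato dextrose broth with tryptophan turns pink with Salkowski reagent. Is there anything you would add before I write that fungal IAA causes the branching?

Test your plate medium first. Known producers can promote branching on dilute MS yet yield no detectable IAA in it, even with plentiful tryptophan. Grow yours in liquid fifth-strength MS and in broth, each with and without 10 mM tryptophan, and compare extracts by thin-layer chromatography. Other indoles react with Salkowski reagent, and other metabolites co-migrate, so demand IAA's position and stained colour, a stronger spot with tryptophan, and activation of DR5::GUS seedlings by the extract. If only broth qualifies, your explanation is unsupported, though trace or root-induced production is not excluded.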